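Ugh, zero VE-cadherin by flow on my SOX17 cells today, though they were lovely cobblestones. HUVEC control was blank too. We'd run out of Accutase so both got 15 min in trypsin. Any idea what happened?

It was almost certainly the trypsin. VE-cadherin's extracellular domain is very sensitive to it, especially when EDTA strips away the calcium that protects cadherins, and 15 minutes is plenty to remove the epitope. Blank HUVECs point to the preparation or stain, so today's result doesn't count against your differentiation.

For the repeat, use Accutase for about 5 minutes at 37°C, stopping as soon as the cells lift. If you're still out, rinse twice with calcium-free PBS and use 2 to 5 mM EDTA in PBS for 10 to 15 minutes, then pipette gently and strain. A brief 2 to 3 minutes in TrypLE is another option, but try it on HUVECs first. Wash out the EDTA, since some antibody clones bind better with calcium present, and stain for 30 minutes on ice. Include a viability dye and CD31, which generally tolerates harvesting better.

The quickest confirmation is to stain gently lifted HUVECs beside some given 15 minutes in trypsin, which costs none of your SOX17 cells. If only the gentle sample is positive, you have your answer. If both are blank, put the antibody on compensation beads. Blank beads suggest a dead fluorophore or the wrong laser or channel, while bright beads mean you should check that the antibody recognises human VE-cadherin and try another vial or clone.

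If you replated any trypsinised cells, they should restore surface VE-cadherin within a day or two, so you needn't start over. For an answer sooner, fix a spare confluent well in 4% PFA for 10 minutes and stain it in place. You should see VE-cadherin outlining the junctions between those cobblestones.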